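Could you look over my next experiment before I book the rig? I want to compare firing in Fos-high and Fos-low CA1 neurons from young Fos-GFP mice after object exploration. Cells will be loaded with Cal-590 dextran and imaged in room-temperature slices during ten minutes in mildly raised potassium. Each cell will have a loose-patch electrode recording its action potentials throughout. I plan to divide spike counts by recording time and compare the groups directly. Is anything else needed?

Your comparison is sound. Trouble with these groups arises when firing is inferred from calcium signals. In such slices, Fos-high neurons show a smaller peak ΔF/F for a given number of spikes, so a shared fluorescence scale risks undercounting them. You will have an electrode on every cell, however, and its counts do not depend on how brightly the dye responds.

Follow the usual procedure.

1. Fix your GFP criteria for Fos-high and Fos-low before looking at activity. Choose neighbours at similar depths, and sample both groups in each of several mice.
2. Keep the potassium concentration, temperature and time since exploration comparable. Alternate which group you record first.
3. Detect spikes in the electrical trace, blind to group. Apply the same quality rules throughout, requiring spikes that stand clear of the noise and a stable recording. Decide beforehand how you will confirm that a silent cell is healthy and properly recorded.
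4. Divide each cell's count by its usable recording time. For a complete ten-minute recording, the rate in hertz is the count divided by 600.
5. Compare the rates while accounting for cells that come from the same animal, using either within-mouse differences or a mixed model. Report the difference or ratio with its confidence interval, and plot the individual cells.
6. If you present the imaging too, process both groups identically and describe it as fluorescence. Transient rate, amplitude, duration and integral make a useful summary.

Should the Fos-high cells turn out to have smaller transients at similar electrical rates, that would be no reason to adjust the counts. Base every statement about firing on the electrode data, and keep the conclusion to slices under your conditions.

You need no separate fluorescence calibration or correction factor for this question. Book the rig and compare the recorded rates directly, as you planned.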